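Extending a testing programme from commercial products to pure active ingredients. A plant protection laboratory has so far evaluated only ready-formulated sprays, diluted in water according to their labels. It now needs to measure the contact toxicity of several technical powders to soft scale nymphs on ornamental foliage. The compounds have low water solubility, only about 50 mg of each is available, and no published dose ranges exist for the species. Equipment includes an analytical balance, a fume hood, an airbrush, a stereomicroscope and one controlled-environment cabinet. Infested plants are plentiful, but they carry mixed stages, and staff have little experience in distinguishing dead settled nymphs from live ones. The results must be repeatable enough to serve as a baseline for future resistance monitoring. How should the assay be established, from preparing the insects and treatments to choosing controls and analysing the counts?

I would dip leaves bearing uniform young nymphs, which is more repeatable than airbrushing.

1. Let crawlers settle on clean leaves for 24 to 48 hours. Treat a week later, marking about thirty per leaf.

2. In the hood, dissolve 10 mg in 1 ml acetone. Dilute in water, keeping acetone at 2% and Triton X-100 at 0.05%. Technical powders lack the surfactants that help commercial sprays wet waxy surfaces, so without one they can appear inactive even when fully dissolved.

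3. Range-find from 0.1 to 100 mg/l, then test six concentrations on four leaves each, repeating on three dates. Include carrier (with surfactant) and reference insecticide controls.

4. Dip for ten seconds, dry, and hold on agar at 25°C.

5. Score at seven days for browning and shrivelling, practising on freeze-killed nymphs. Confirm survival by subsequent growth or honeydew.

6. Fit probit LC50s with confidence limits, correcting for control mortality and rejecting runs above 20%. Keep the carrier identical in future monitoring.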